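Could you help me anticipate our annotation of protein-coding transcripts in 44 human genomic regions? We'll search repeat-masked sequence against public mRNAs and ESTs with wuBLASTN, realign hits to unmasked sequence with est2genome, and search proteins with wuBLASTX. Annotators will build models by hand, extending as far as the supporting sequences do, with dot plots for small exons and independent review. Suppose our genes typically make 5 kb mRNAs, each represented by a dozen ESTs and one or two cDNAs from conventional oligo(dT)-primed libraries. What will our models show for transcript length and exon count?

The step I would look at hardest happened before your search, when the libraries were made. Oligo(dT) starts reverse transcription at the poly(A) tail, and RNA breakage, secondary structure and enzyme drop-off often stop it early. Conventional second-strand synthesis trims the 5′ end further, and cloning favours short inserts. For this to be negligible, most genes would need at least one nearly complete clone, but typical inserts are roughly 1 to 3 kb against your 5 kb mRNAs. A dozen ESTs help less than you might hope, since even their 5′ reads begin wherever the clone ends. Deposited cDNAs are often chosen for length, but one or two will frequently still fall short.

Oligo(dT) also primes on internal A-rich stretches, creating false 3′ ends. This can shorten some models, although it usually costs terminal UTR rather than whole exons, and you can flag it by checking for genomic A runs and a missing polyadenylation signal. Repeat masking could hide repeat-rich UTR sequence too, but realigning to unmasked sequence should recover most of that.

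Your downstream steps cannot fully repair the 5′ loss. Protein matches can rescue coding exons where a complete homologue exists, but not untranslated ones. Dot plots need transcript sequence to compare, and an independent reviewer will see the same truncated evidence.

Expect models that are systematically shorter than 5 kb and undercount exons, with generally sound splice junctions and the deficit concentrated at the 5′ end. As a rough estimate, many will lack hundreds of bases to a couple of kilobases, including one or several upstream exons, and some apparent first exons will really be internal. Genes with a full-length cDNA will come out about right. Treat lengths and counts as lower bounds, flag unconfirmed starts, and extend them with cap-dependent 5′ RACE or cap-selected cDNAs.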